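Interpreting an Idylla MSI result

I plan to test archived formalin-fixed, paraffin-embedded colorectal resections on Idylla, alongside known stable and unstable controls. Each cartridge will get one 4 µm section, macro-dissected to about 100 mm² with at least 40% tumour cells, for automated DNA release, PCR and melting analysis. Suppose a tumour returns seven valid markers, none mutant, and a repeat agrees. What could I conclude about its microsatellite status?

The first thing I would weigh is your section thickness, since 4 µm is slightly below the usual 5 or 10 µm and archived DNA is fragmented. What matters, though, is tissue volume. Your 100 mm² section supplies 0.4 mm³, against a stated minimum of about 0.25 mm³ (50 mm² at 5 µm). You would have to lose over a third of it just to reach that minimum, and the short amplicons tolerate fixation damage well. Too little amplifiable DNA would also tend to produce invalid markers. Seven valid markers on two runs make inadequate input an unconvincing explanation.

Normal DNA could dilute the mutant alleles, but your 40% tumour content is twice the 20% requirement. The estimate would have to be out by more than twofold to fall below it, which is unlikely in a reviewed, macro-dissected resection unless the area is very mucinous or packed with lymphocytes.

A mismatch repair-deficient tumour can also occasionally spare these loci, particularly with isolated MSH6 loss, and a repeat would reproduce that miss. However, the panel was designed for colorectal cancer, where unstable tumours usually have several mutant markers and only two are needed for an MSI-high call. Finding none is well clear of that boundary, and such misses are uncommon.

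With the controls behaving as expected, you can conclude that the sampled tumour is microsatellite stable and report it as MSS by Idylla, with zero of seven markers mutant, confirmed on repeat. The 4 µm section does not weaken that conclusion. Mismatch repair immunohistochemistry or germline assessment would be worth adding if the history or morphology strongly suggested Lynch syndrome, but the result needs no further confirmation otherwise.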